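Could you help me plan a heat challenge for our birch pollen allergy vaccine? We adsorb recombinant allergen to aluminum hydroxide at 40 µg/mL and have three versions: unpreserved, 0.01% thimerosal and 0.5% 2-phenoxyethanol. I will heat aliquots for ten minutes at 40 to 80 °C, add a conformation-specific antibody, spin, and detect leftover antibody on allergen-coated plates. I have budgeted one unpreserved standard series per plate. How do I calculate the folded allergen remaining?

Make room for three references, one unheated sample of each version. Your spin leaves thimerosal in the liquid you plate, where it can reduce maximum absorbance and change the curve's steepness. Damage to the coating or antibody is suspected. An unpreserved standard could count that missing signal as surviving allergen, even after you normalize to unheated values. Phenoxyethanol is less likely to interfere, but check it too.

Start with a checkerboard titration of coating and antibody, then find a dilution factor between about 1.5 and 2.2 that spans the curve. Compare all three unheated versions with plateaus and slopes unconstrained, and include allergen-free placebos. This pilot matters because the evidence is limited to other antigens on aluminum phosphate. Share a standard only where the curves coincide.

For the challenge, hold part of each version at 4 °C and heat the rest. Block all suspensions 1:1 in casein with 0.05% Tween-20 for one hour. Dilute references and samples identically, add antibody, and rotate overnight at 4 °C. After three minutes at 1,600 × g, plate each version's supernatants beside those of its own reference.

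Fit each reference using OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), taking x as nominal allergen concentration. For heated aliquots of that version, lock top, bottom and slope and estimate only EC50. The percentage still folded is 100 × reference EC50/sample EC50, so a doubled EC50 means half remains.

Before reporting, inspect the residuals for shape mismatches. In every version, known dilutions should recover at 80–120%, with relative standard deviations no greater than 20%. Establish your quantification limit, expecting difficulty below roughly a quarter of nominal concentration.

Finally, compare versions within one run, as half-loss temperatures can drift a few degrees between days. Thimerosal may also truly reduce heat stability, and this design will still reveal that.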